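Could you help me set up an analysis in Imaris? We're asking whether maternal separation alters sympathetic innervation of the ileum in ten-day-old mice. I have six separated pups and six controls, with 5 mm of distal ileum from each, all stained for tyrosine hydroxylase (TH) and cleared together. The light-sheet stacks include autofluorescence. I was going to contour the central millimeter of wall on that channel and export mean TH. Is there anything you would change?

Yes, let the condition of the wall decide where you measure. Your central millimeter could have lost its outer muscle, myenteric plexus included, and still look normal at the bench and almost normal on screen.

1. Hide the group labels and run Surfaces on both channels over all 5 mm.
2. Spin each model, looking for patches where muscle gives way to bare submucosa. Separate layer colors help, and slices settle uncertain cases.
3. Keep only wall where the myenteric and submucosal plexuses are both complete, however pale the staining. Discard a segment if none qualifies. This step matters most.
4. Leave TH on and cut off bundles you can trace from the mesentery. Your autofluorescence contour could retain them, and they are bright enough to push up the mean.
5. Remove mucosa and lumen, mask the original TH, and divide its sum by the retained volume.

Neither bias has an established size, so run your original contours alongside, and check whether separated pups needed more trimming. Before claiming fewer fibers, measure fiber length in the same masks, because TH per axon can also fall.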